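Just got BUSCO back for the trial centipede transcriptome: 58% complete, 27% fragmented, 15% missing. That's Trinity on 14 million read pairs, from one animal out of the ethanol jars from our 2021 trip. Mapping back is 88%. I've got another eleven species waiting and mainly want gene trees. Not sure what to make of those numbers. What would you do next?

That's a usable start, and I'd stay with RNA. You have 85% of BUSCOs at least partly present, and the fragmentation could reflect modest depth, degradation or both. The 88% mapping only shows that the assembly represents your reads. Strong ethanol can preserve usable RNA for years at room temperature, and assembly needs only overlapping fragments, so thousands of shared genes are plausible. That is less certain for centipedes than for spiders, or if your jars held 70% rather than 95%, so pilot first.

1. Check the RNA trace and coverage along long, complete transcripts. A strong 3' bias in a poly(A) library indicates degradation, which more reads won't fix, so trial rRNA depletion on two specimens. Don't rely on RIN, since arthropod 28S often splits naturally.
2. Assemble half the reads and rerun BUSCO. A sharp drop, with even coverage, points to depth, in which case 30 to 50 million pairs should help.
3. Pilot three more species, keeping vouchers. Blot dry, grind over liquid nitrogen, extract with TRIzol and glycogen, and make low-input cDNA libraries from the best extracts. If they match this one, do the rest.
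4. Screen out prey and microbial transcripts before assigning orthologues. Partial genes still make useful trees.

For species that repeatedly fail, collect fresh animals into RNAlater, cutting them open so it penetrates, or use target capture on leg DNA checked by Qubit and gel. Design baits for 500 to 1,000 single-copy genes from your assemblies and published centipede data, then assemble with HybPiper. If genomes are small, shotgun sequencing at 20 to 30x may be cheaper.

Meanwhile, move the specimens into fresh 95% ethanol at -20 °C.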